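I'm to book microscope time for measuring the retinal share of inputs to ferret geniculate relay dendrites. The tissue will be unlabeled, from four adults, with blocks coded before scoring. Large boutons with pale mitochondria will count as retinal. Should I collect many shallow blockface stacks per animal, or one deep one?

Scorer expectations about particular animals are the usual worry, but the coding covers that.

What bothers me is relying on a single badge of identity without knowing who else wears it here. Any other wearer swells the count. In worms, the “neuronal” rab-3 promoter can also turn on in the aging intestine, so neurons may get credit for the gut's effects.

My extra wearers could be F2 boutons, from interneuron dendrites. Shallow stacks would cut off the evidence needed to recognize them, leaving any overcount beyond repair.

In mice, F2 boutons can be large and pale too, so that appearance is only putatively retinal. Results are inconsistent between labs, and I must test the suspicion in ferret. I'll book one deep pilot stack, check every pale or ambiguous bouton for incoming synapses or an interneuron parent, and tally F2 and unresolved cases. The depth needed for that tracing will set the remaining bookings.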